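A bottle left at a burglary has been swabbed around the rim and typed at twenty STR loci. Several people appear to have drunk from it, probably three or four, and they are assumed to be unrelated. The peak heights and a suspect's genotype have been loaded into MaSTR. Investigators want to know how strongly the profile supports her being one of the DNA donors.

Each donor supplies one component across all loci. Fixing her in position i therefore gives the likelihood ratio Πₗ LR(i,l), multiplying over loci l. Contributing at all means occupying any of N positions, equally probable beforehand, giving (1/N) × Σᵢ Πₗ LR(i,l).

Report this quantity, MaSTR's Overall LR, despite its "sub-sub-source" label. The Simple ("sub-source") LR drops the fixed-position requirement and runs higher. With a surplus contributor, expect non-contributors to exceed 1 on Simple while staying below or near 1 on Overall. Evidence is thin, so check by overcounting known mixtures.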